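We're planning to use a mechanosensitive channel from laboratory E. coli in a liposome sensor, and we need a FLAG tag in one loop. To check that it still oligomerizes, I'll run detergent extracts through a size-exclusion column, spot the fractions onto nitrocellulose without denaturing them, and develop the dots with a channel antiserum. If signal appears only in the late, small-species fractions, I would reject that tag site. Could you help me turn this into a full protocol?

Your column separates the forms, but the antibody determines which ones you see. On Blue Native blots of the overproduced, c-Myc-tagged bacterial channel P66, antiserum misses one mutant's full-size complex that anti-tag reveals. Anti-tag also misses a C-terminally tagged version that antiserum detects. Those findings don't establish the same behavior for your channel or for dot blots. If it holds, however, your early fractions could contain oligomer and still look empty, so build in a second probe.

1. Confirm that the tagged channel reaches the membrane and stays in the supernatant after detergent extraction. Insoluble material never enters the column.
2. Prepare two controls identically: untagged wild type expressed at the same level, and a strain lacking the channel. The first locates the oligomer peak, and the second exposes nonspecific signal.
3. Spot every fraction onto two membranes. Develop one with antiserum and the other with anti-FLAG. This step matters most, because it lets both antibodies examine the same material.
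4. Compare the profiles. A specific peak at the wild-type oligomer position with either antibody means that some complex forms, although assembly could still be reduced. Don't count material in the void volume. If both detect only late peaks while wild type is fully oligomeric, impaired assembly or stability is likely.
5. If one antibody detects nothing in any fraction of the tagged sample, give it no vote. Start by trying a higher concentration and longer exposure. If it remains blank, record just the forms that were detected.
6. Test function with the same controls, using patch clamp for conductance and an osmotic downshock assay in a suitably sensitive strain. Activity shows that working channels exist without proving that all the protein assembles. Inactivity could mean either a damaged pore or failed assembly.

Reject the site for poor assembly or stability only when both probes support that reading. If either finds the oligomer and the channel works, take the construct into your liposomes.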